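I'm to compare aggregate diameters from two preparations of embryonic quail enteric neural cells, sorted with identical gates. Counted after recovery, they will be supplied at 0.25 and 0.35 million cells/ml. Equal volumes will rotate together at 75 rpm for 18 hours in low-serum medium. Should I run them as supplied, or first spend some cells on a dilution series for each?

Unequal agitation is the obvious worry, but both will share one shaker. That leaves the unequal concentration of building material. Where clusters fuse poorly, a more crowded start can give smaller ones, probably because more clusters form and divide the supply. I could then mistake a density effect for a difference between preparations.

That requires enough crowding, though. In these quail cells, diameter is reduced by about 0.67 million cells/ml, with number expected to rise disproportionately, but it holds steady from about 0.17 to 0.5 million. Both of my suspensions sit well inside that range, under the conditions where it applies. I'll run them as supplied, skip the dilution series, and size at least 50 aggregates from each.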